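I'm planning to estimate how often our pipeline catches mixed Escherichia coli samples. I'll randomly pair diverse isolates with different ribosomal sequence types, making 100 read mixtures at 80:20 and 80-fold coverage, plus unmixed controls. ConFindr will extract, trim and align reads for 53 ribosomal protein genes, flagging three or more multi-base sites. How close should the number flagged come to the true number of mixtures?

ConFindr was developed on Illumina reads from foodborne bacteria, including Escherichia coli. It relies on the target genes being effectively single-copy, on the mixed strains differing within them, and on enough reads coming from the minor strain. E. coli meets the first requirement, which leaves divergence and depth to examine.

Ribosomal protein genes are highly conserved, and a single substitution is enough to define a new ribosomal sequence type. Two different types could therefore differ at only one or two sites, making their mixture undetectable at any coverage. For this to lower the count appreciably, though, a sizeable share of random pairs would have to be very close relatives. The 53 genes total roughly 20,000 bases, so even a rough divergence of 0.1 to 0.5% supplies 20 to 100 differences. Pairs from different phylogroups should clear three easily, as should most from separate lineages within a phylogroup. Near-identical pairs would matter in a collection dominated by one clonal group, but should be rare among diverse isolates.

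Depth could also hide real differences. The minor strain contributes about 16-fold coverage, perhaps 10 to 14-fold after trimming. Support at a typical differing site will therefore be well above a two-read minimum and a 5% cutoff. Sampling will lose the occasional site, but this matters only for pairs with barely three differences, since the others have dozens of chances to register.

The number flagged should come very close to the true number, roughly 97 to 100 of the 100 mixtures and quite possibly all of them. Unmixed controls should show zero to two sites and pass, provided the source reads are pure. Any misses will most likely be closely related pairs, which comparing their allele sequences would confirm. The resulting sensitivity applies to diverse strains at 80:20 and this depth.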